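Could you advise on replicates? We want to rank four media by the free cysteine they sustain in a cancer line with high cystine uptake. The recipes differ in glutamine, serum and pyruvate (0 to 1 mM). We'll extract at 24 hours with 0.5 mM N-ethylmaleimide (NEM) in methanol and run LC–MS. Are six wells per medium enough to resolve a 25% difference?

Before counting wells, ask whether the assay responds to anything besides its target. When it does, the reading runs high, and replication only makes the wrong number more precise. An antibody used to detect DNA:RNA hybrids also binds double-stranded RNA, for example, so a strain can give reproducibly strong spots that exaggerate its hybrids.

Your extra contributor is cysteine that pyruvate has tied up reversibly. NEM removes free cysteine from that equilibrium, and the bound form unloads to replace it. The pyruvate-rich media will look better supplied than they are, and your ranking could be wrong with any number of wells.

Even at 0.5 mM, NEM measures the combined pool and can hide sequestration completely. Pilot a different readout. Wash twice with ice-cold saline, extract in 80% methanol without NEM, and measure 1DC and 3GC, the stable conjugates made from cysteine and triose phosphates inside living cells. Divide each peak by its labelled standard and express it relative to one reference medium. Include triose phosphates, because a medium that shifts them confounds the ranking. Then choose your replicate number from the scatter of the conjugates across independent pilot cultures.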